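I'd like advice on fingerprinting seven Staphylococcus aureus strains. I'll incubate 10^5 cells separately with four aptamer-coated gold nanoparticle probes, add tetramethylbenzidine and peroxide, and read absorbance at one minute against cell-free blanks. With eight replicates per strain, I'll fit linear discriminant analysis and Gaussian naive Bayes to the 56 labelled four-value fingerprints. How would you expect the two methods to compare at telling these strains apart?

Both methods estimate the same mean fingerprint for each strain, so the difference lies in how they treat scatter. Linear discriminant analysis (LDA) uses one covariance matrix shared across strains, allowing for correlations between probes. Gaussian naive Bayes gives each strain its own variances but treats the probes as independent within a strain.

Your four readings will probably vary together somewhat, since a slightly denser cell suspension affects all four wells. LDA can discount that shared variation and pick out the pattern across probes, whereas naive Bayes counts it as four separate pieces of evidence. Naive Bayes would gain mainly if correlations were weak and some strains were much more variable than others.

Is eight replicates so few that the models would just fit noise? That would be a serious risk if the number of features approached the number of samples, but you have four features and 56 fingerprints. Each mean has a standard error of about a third of the replicate standard deviation, and LDA estimates only ten covariance terms with 49 degrees of freedom. Naive Bayes has noisier variances, each based on eight readings, but is also a simple model. Ordinary leave-one-out accuracy is adequate for comparing them.

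I would expect similar performance, with LDA matching or modestly beating naive Bayes. Both should identify well-separated strains, and any LDA advantage should appear among those with the closest fingerprints.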